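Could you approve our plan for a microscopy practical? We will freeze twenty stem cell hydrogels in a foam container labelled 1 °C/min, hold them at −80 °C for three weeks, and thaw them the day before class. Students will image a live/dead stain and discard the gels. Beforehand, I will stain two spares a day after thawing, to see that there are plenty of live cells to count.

Accepting a batch on a stain usually makes me pause, since looking normal is easier than working normally. An engineered mouse protein can be present in the right amount and place while the animals resemble those lacking it altogether. With frozen gels, good next-day viability can conceal weak secretion, arrested growth and later death. The probable culprit is rapid cooling, as nominally identical ratings cover about a threefold range of cooling times.

For a marker to overpromise, though, there must be some further step that you depend on. You have none. Your students need cells that stain alive at one day, and your spares measure exactly that, at the same age. The gels will be in the bin before anything more is asked of them.

The plan is ready. Freeze the batch, stain your two spares and run the class.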